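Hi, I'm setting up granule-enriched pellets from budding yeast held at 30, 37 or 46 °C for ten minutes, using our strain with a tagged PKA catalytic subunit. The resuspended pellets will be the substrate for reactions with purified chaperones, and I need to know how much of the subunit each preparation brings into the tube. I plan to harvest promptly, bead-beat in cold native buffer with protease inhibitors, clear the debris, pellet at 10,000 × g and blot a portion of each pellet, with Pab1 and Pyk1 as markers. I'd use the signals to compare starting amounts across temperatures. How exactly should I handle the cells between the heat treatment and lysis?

The number needed here is how much tagged subunit each pellet carries into the chaperone reaction, and the blot samples that same pellet. That limits what can go wrong. If some subunit leaves the granules during lysis, or some sediments for unrelated reasons, the pellet may imperfectly reflect the living cell, but the blot still reports what enters the tube.

Would fixation help preserve loosely held protein? It might, but crosslinked granules would be poor substrates for chaperones, so native lysis is right. Recovery after heating could dissolve some assemblies, particularly those formed at 37 °C, but prompt harvesting and cold handling leave little opportunity. Proteolysis is addressed by the cold and the inhibitors. Glucose withdrawal can move PKA subunits into granules, so I see no reason to leave cells sitting in water or buffer, although a quick harvest makes this a small concern.

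Pab1 should shift towards the pellet most clearly at 46 °C. Pyk1 is useful for judging soluble carryover, though it can itself aggregate under stress, so I would not normalise to it. Comparing equal fractions of preparations made from equal amounts of cells answers the question directly.

I am fairly confident the plan can go ahead as usual, with live, unfixed cells. At ten minutes, spin each culture for about one to two minutes at roughly 3,000 × g, pour off the medium, and put the pellet on ice. Resuspend immediately in cold native buffer with inhibitors and bead-beat in short bursts with cooling between them, keeping the interval the same for all three temperatures. After the brief clearing spin and the 10,000 × g spin, resuspend each pellet evenly and take the blot portion from the very suspension that will go into the reactions.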